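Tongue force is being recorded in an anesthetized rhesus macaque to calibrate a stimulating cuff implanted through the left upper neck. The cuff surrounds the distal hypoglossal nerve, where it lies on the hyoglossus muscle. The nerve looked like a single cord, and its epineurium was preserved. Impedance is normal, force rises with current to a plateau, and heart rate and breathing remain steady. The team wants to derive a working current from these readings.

Rejecting this placement because breathing never slowed would discard a working implant. Respiratory slowing tests cervical vagal cuffs, which in rhesus macaques can also capture an adjacent or fused sympathetic trunk. On the hyoglossus, this cuff lies well away from both structures, so the epineurium stays intact.

The readings therefore follow ordinary motor recruitment. Increasing current excites more axons, whose motor units add force until recruitment saturates. Subtract resting force, then calculate percent response as 100 × evoked force / plateau evoked force. Choose the lowest current that repeatedly gives the percentage you need.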